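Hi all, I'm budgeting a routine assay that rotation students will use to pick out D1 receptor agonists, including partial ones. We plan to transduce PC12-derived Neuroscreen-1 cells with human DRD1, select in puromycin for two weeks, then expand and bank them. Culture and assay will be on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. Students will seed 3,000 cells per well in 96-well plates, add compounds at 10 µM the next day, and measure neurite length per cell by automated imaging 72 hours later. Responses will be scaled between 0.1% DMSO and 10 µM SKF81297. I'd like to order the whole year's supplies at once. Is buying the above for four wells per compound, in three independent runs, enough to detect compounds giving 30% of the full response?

Four wells in three runs could be plenty, but that depends on the gap between DMSO and SKF81297. If we assume a well standard deviation of 15% of that gap, twelve wells each of compound and vehicle give a standard error near 6%, so 30% stands out unless runs disagree badly. So what else could lengthen neurites and narrow the gap?

Collagen and serum alone normally leave these cells fairly round. Serum may dampen outgrowth, and some compounds may oxidise over 72 hours, but neither raises the baseline. Crowding could spoil tracing, though 3,000 cells should leave us room.

The cells themselves are harder to dismiss. Neurites respond to cAMP whichever agonist raises it, and PC12 cells make and release dopamine. By adding DRD1, we give them a receptor for their own secretion. Dopamine breaks down in medium, but it is continually supplied right beside the receptor. Our DMSO wells could therefore be partly stimulated already, and a partial agonist competing with that dopamine could look inactive or even inhibitory. Weeks of selection and expansion might also desensitise the receptor or favour poor responders, since differentiating cells divide less. More wells would fix none of this.

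We don't know that this subclone releases enough dopamine to matter, but we can find out cheaply. If the D1 antagonist SCH23390 shortens neurites in otherwise untreated DRD1 cells and leaves parental cells alone, the receptor is already active, and we would probably want a host that makes no dopamine.

I'm confident this risk justifies holding the year's order. Let's buy enough to make the line and pilot the expanded cells beside the parental ones, using DMSO, SCH23390, SKF81297 and the partial agonist SKF38393. We order the rest only if the baseline is quiet and your replication resolves a partial response near 30%.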